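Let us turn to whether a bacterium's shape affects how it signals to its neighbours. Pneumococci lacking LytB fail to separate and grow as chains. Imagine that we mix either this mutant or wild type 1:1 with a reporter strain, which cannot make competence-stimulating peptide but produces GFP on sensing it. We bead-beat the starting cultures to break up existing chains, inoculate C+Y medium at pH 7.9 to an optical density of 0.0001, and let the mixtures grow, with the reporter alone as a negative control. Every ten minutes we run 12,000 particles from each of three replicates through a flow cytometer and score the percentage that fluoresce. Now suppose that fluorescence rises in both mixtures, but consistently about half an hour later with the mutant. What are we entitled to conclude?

I first notice that flow cytometry assumes one particle is one cell, and the mutant will rebuild its chains as it grows. Assuming the reporter separates normally, it will make up more of the events in that mixture. For illustration, if mutant particles contain five times as many cells, reporters rise from half of the events to about 83%. That would raise the fluorescent percentage and make a fixed threshold arrive earlier, so it cannot explain the delay.

Bead-beating also assumes that cells can be parted without being killed, and these are joined by cell wall. Could I simply have fewer living producers? Half an hour is roughly one doubling, so I would need about half the viable mutant inoculum, or growth roughly 15 to 20% slower over five or six doublings. LytB loss mainly affects separation rather than growth. Some extra breakage is plausible, but a consistent twofold loss seems unlikely with treatment mild enough to preserve the other cultures. Viability staining after beating and growth curves would check this cheaply.

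I would conclude that the chain-forming mutant activates its neighbours later, most likely because less peptide reaches the shared medium at a given time. I would compare onset times or scale each curve to its own plateau, since the raw percentages have different denominators. Retention of peptide around chains is a reasonable explanation, but distinguishing it from lower or later secretion requires measuring export or the producers' own activation.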